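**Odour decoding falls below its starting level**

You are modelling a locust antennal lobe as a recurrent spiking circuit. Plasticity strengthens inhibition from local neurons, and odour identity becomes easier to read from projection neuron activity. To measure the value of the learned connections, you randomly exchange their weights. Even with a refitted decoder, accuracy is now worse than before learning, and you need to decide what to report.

**Likely cause:** The exchange left strongly excited cells under-inhibited. Such damage does not establish that the gain needed learned connections.

**Fix:** Build a never-trained circuit from the original weight distribution. Scale its inhibitory weights until the ratio of mean inhibitory to excitatory charge per spike equals the trained value. Present identical odours without plasticity, check for similar rates, irregularity and correlations, and fit another decoder.

**What to report:** Give (trained − matched)/(trained − initial) from held-out accuracies across seeds. A value near zero means that balance suffices for these odours, despite the collapse.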